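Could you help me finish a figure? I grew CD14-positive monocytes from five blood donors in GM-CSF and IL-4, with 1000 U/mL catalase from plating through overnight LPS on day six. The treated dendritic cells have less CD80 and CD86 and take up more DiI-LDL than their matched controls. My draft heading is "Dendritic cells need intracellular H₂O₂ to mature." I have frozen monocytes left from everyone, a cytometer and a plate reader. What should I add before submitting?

Your heading could have the direction backwards. Catalase removes peroxide outside the cells, and over a week they may respond by producing more oxidant. Their internal signal can rise by something like half even as medium peroxide falls. Steps 2 and 3 will decide what you can claim.

1. Repeat the paired cultures and measure supernatant H₂O₂ with Amplex UltraRed and peroxidase. This tells you whether the enzyme worked.

2. Stain cells from those wells with CellROX, keeping an unstained tube for each arm. Subtract each arm's background from its median, then divide treated by untreated for each donor. Do this within the first day as well as at harvest, since LDL uptake can shift early. Expect brighter treated cells, and don't discard them as failed scavenging.

3. Spend most of your vials on six conditions: with and without catalase, each with vehicle, MitoQ or DPI. Titrate around 20 nM MitoQ and 10 µM DPI, confirming that CellROX falls and viability holds. If CD86 recovers and LDL uptake drops, closing the gap with the matching controls, increased intracellular oxidants are implicated. If the compounds copy or deepen catalase's effect, your oxidant-loss reading gains support.

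4. Block LDL uptake and repeat CellROX, because the uptake may itself sustain the signal. Check whether antibodies against LRP1 or the LDL receptor restore CD80 and CD86. Titrate them in both arms, as 10–15 µg/mL can depress these markers in controls.

5. Try glutathione peroxidase as a second scavenger, allowing for a weaker effect. Include inactivated catalase and test your stock for endotoxin.

The evidence behind this expectation is thin, and compensation for peroxide loss is still a hypothesis. CellROX is not specific for H₂O₂, and DPI also inhibits mitochondrial flavoproteins, so avoid naming a species or source. If you see both the rise and the rescue, write that catalase increased the intracellular oxidant signal and that suppressing it counteracted the phenotype.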